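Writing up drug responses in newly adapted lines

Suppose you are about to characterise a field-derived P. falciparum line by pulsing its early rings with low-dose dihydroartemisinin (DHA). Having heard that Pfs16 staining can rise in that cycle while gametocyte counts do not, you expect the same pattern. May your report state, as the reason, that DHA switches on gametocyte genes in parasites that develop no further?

1. Offer that only as a possibility, because the cause is unknown. Damaged asexual cells might also stain or be lost from the total. Converts might stall or die, although the lack of a clear early reporter rise argues against later death.

2. Check the pattern in your line, since it is established for NF54-10.3-Tom rings pulsed 1–6 hours after invasion. In replicates, set treated-to-control staining ratios, per parasite and per red cell, against day-4 and day-6 Giemsa ratios. This helps expose denominator effects and delayed gametocytes.

3. Take conversion from counts, since staining alone cannot confirm it. After washout, record day-1 parasitaemia before schizonts rupture and maintain 50 mM N-acetylglucosamine to stop multiplication. Express day-4 gametocytaemia as a percentage of that parasitaemia. List gametocytaemia too, because a lower denominator enlarges the result.

4. State that the assays differ in timing, inhibitor, detection method and denominator, so that readers do not assume a direct comparison.

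5. If only the stain rises, limit your conclusion to what was measured. Write that Pfs16 positivity increased, that greater conversion was not confirmed, and that the reason is unresolved.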